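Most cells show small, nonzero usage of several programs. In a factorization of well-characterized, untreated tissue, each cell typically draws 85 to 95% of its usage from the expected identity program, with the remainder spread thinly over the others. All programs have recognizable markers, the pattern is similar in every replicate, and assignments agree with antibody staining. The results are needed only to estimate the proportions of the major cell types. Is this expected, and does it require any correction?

Yes, this is expected, and it needs no correction. A factorization approximates each cell's noisy counts as a mixture of programs, and giving a little weight to additional programs nearly always improves the fit slightly. Sampling noise, genes shared between cell types and traces of ambient RNA all contribute. With 85 to 95% of usage on the expected identity, consistent replicates and agreement with antibody staining, you have a clean result.

To estimate proportions, assign each cell to the identity program with its highest usage, count the cells of each type, and divide by the total for that replicate. If several programs represent subtypes of one major type, add their usages together before assigning. Leave any activity programs, such as cell cycle, out of that choice. Then report the mean and spread across replicates, ideally showing each replicate as a point.

Count assigned cells rather than averaging their usage values, because the small background weights add up across thousands of cells and can inflate the rarer types. There is no need to zero those weights or refit the model, since they don't change which program comes out on top.

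In the methods, it is enough to state that cells were assigned by maximum usage and that the assignments agreed with staining. Describe the figures as proportions of recovered cells, since some types survive tissue preparation better than others.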